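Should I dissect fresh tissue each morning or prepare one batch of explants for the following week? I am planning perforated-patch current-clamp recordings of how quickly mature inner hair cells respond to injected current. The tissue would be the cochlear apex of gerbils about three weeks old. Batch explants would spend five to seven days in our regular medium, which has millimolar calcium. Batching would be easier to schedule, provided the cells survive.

Dissect fresh tissue. The batch cells will survive, but in that medium they lose their fast BK current by about day 5, and BK helps make a mature cell's voltage response fast. Millimolar calcium suppresses the resting transducer current that helps maintain it. Perforated patch cannot protect against this, because the loss happens in the incubator before you record.

A stable recording would not reassure me, and neither would a large outward current, since the slow component remains. The immature inward rectifier I_K1 can also return, though that evidence is thinner.

If batching becomes unavoidable, buffer the culture medium to about 40 µM calcium, which retains BK longer. Switch to voltage clamp and read BK near −25 mV, 0.7 ms into the step, making sure your access resistance allows such a fast measurement. Look for I_K1 by hyperpolarising from −64 mV. Compare both with acute tissue and equally old untreated cultures.

Your question does not require culture, so record from fresh tissue in standard 1.3 mM calcium.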